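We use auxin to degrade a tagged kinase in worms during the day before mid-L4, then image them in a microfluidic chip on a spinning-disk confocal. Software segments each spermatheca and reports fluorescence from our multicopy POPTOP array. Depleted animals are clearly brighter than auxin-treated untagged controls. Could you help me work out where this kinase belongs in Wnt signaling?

Most people would start by calling the kinase an inhibitor. Yet in this tissue POPTOP can climb with nuclear POP-1, whatever the microscope, and losing the activator LIT-1 doubles or triples it. Image spermathecal GFP::POP-1 after depletion. Separately, deplete the kinase in seam cells throughout larval development and count them. Extra nuclear POP-1 with fewer than 16 cells per side suggests a possible activator, though seam evidence is indirect. Without corroboration, assign no role. Labs disagree on this reporter behavior, so run late-shifted, temperature-sensitive lit-1 mutants through your chip too.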